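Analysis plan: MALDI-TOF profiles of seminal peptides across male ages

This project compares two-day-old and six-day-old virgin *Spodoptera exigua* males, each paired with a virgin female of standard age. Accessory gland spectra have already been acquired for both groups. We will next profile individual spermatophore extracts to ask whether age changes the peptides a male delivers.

Remove each female five minutes after coupling begins, and collect the spermatophore once the male has completed it on his own. Gentle separation leaves him able to finish. Dissecting females would mix his peptides with their secretions and any products of their enzymes, and a peak's mass alone cannot reveal which sex supplied it.

Run pairings during the dark period and house separated males in clean vials. Pilot both ages, since neither the time required nor the proportion finishing is established. Judge completion by the end of growth and by comparison with the bulb, neck and filling of newly deposited natural spermatophores. Record rejected specimens by age.

Use clean forceps, snap-freeze at the same short interval after completion, and add protease inhibitors at extraction. Equal timing is essential because cleavage occurs in these samples too, evidently through male proteases. Unequal delays could imitate an age effect.

Treat peaks absent from gland spectra as possible male cleavage products. Support for this approach comes from a single protein, so also profile natural spermatophores and virgin tracts from each sex.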